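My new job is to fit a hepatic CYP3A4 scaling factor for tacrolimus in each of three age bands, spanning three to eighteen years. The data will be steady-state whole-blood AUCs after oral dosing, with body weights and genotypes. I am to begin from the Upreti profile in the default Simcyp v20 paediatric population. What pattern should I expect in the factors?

Only one thing is allowed to move, although two processes shape the measurement. In that arrangement, the movable one inherits the other's mistakes. It's like fitting a levelling polymer film while ruling out slip at its base: the curve matches, but the viscosity comes out too low because it has to explain all the speed.

For me, the process held still is gut metabolism, which removes most absorbed tacrolimus. If it's understated in small children, their liver factors will be inflated, and I'd mistake that for hepatic development. Whether it is understated I can't work out from principle, since intestinal mRNA and protein measurements disagree.

What I do know is that v20 gives Upreti no intestinal ontogeny, while giving Salem a maturing curve. The Upreti default can overpredict AUC around twofold, most in younger children, and putting Upreti in the gut too can remove most of the trend. So I tentatively expect factors above one that fall with age. With such thin evidence and mixed results between labs, I must check. I'll enter flat, maturing and Upreti gut curves explicitly, keep CYP3A5 ontogeny constant, and refit every band. If the pattern changes, I won't attribute it to the liver.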